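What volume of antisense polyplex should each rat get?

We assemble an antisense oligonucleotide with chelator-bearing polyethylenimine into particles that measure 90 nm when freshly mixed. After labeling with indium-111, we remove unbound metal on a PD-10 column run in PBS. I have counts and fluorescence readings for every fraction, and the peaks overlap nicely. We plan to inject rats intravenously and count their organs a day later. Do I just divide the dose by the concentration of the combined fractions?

Filter those fractions first, and divide by the concentration of what comes through. Your 90 nm reading predates the column. Complexes held together by charge can form micron-sized clumps during desalting into PBS, and overlapping peaks will not reveal them. Clumps can catch in lung capillaries and distort your organ counts.

Push the best 1 mL or so through a sterile 0.22 µm PVDF syringe filter, expecting to lose about a fifth. Measure the filtrate's activity per milliliter, and read its fluorescence against standards made from the same polyplex. Each rat gets dose per kilogram × body mass ÷ filtrate concentration, provided that volume is allowed and gives enough counts.

Practice beforehand with nonradioactive indium, sizing after labeling, desalting and filtering. You want one final population with a polydispersity index below about 0.3. If labeling brings the main population near 200 nm, this filter is unsuitable, so try less chelator.

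Support for this approach comes from a single particle platform. Measure your own recovery, and check on a gel that free oligonucleotide appears only after adding heparin.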